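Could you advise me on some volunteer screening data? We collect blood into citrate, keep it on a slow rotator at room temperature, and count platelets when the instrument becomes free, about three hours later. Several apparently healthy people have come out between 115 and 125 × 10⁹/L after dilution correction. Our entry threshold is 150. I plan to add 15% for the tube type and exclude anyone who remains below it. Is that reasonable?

Adding a flat 10–20% is the usual approach, but it leaves out the effect of your rotator. Gentle, constant motion promotes platelet clumping and takes the three-hour citrate loss from around 15% to around 30%. You would probably exclude people with normal counts.

First confirm each tube's delay, mixing history and counting mode. For three rotated hours, divide the dilution-corrected count by 0.70 for fluorescence, or by about two-thirds for impedance. Using 0.70, your range becomes roughly 165–180. Keep the measured values on record, mark these estimates as approximate, and decide eligibility from fresh samples counted promptly.

For future screening, choose EDTA, which is almost unaffected by rotation. For anyone whose platelets clump in EDTA, count citrate at once or hold magnesium sulfate upright and still. Rotating magnesium sulfate for three hours also costs roughly 30%.

The evidence covers few conditions, so check your setup by counting paired still and rotated tubes in duplicate at baseline, at 15 minutes and then hourly.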